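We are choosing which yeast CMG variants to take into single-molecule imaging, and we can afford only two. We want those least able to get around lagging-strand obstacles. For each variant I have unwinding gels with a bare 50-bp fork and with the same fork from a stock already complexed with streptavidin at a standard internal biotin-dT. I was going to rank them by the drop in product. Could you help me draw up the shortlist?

Before ranking anything, repeat the assay with each variant loaded ahead of the obstacle. Your premade complex can lose about half its product even with normal CMG, apparently because loading is impaired. Variants may differ in that sensitivity, so you could spend your imaging time on enzymes that load badly but bypass normally.

1. Assemble each variant at 50 nM on 5 nM uncomplexed fork in 0.1 mM ATPγS, allowing two hours at 37°C.
2. Split the mixture, saturating one portion with traptavidin and giving the other buffer. Streptavidin can leave this duplex site spontaneously and hide a real defect. Confirm that traptavidin stays on the fork during an enzyme-free biotin chase.
3. Supply 2.5 mM ATP and excess biotin. After 10 minutes at 30°C, quench and run a native gel, keeping samples unheated.
4. Divide each variant's obstructed yield by its own buffer yield, checking that product strands remain shifted.

Include traptavidin-first reactions, and set aside variants impaired only there. Shortlist the lowest preloaded ratios, using single-turnover time courses to catch pauses that the endpoint misses.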